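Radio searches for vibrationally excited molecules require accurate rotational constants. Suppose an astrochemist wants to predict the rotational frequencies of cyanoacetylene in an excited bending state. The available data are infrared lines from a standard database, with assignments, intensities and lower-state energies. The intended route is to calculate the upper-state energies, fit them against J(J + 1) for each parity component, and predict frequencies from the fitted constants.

Database records are usually adapted from a parent list of measured or calculated transitions. For linear molecules, upper J is often stored only implicitly, as lower J plus a P, Q or R branch. That letter can be wrong on a large fraction of records whose other entries are intact. Each affected energy then enters the fit at the wrong J, and possibly with the wrong parity, distorting the constants. Outlier rejection is unreliable when many points are misplaced.

Before fitting, use the reference codes to obtain the parent list. Link records having identical lower states, wavenumbers within 0.005 cm⁻¹ and consistently scaled intensities within a factor of two, disregarding upper J, parity and branch. Tighten these limits if crowded bands give multiple partners. Settle differing labels by finding which allowed, trusted upper level lies at lower-state energy plus wavenumber. Amend the labels, regroup, and fit only energies from empirical positions.

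Such mislabelling is known from a single isotopologue of another molecule. If your comparison reveals practically none, fit with the existing assignments.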